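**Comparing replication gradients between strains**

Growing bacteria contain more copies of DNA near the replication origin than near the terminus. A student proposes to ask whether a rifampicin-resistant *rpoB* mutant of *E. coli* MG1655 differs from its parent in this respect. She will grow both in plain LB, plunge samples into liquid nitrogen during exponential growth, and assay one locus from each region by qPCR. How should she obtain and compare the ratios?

The standard qPCR comparison is appropriate. Resistance would complicate matters if she were counting chromosomes after replication runout, because she might give the parent rifampicin and the mutant chloramphenicol. The latter can raise the count by something like a quarter relative to the former. With different laboratories reaching different answers, that design would call for a local test of both drugs on the parent.

Her samples, however, are frozen while growing. They preserve the replication state at harvest, with no antibiotic incubation in which the counts could diverge. She can follow the usual procedure.

1. Grow at least three independent cultures of each strain, keeping them dilute for enough generations to establish steady exponential growth. Record their doubling times.
2. Harvest at the same low optical density and freeze immediately, since forks continue moving during slow handling.
3. Extract all the DNA by one method. Include a calibrator known to contain the two loci in equal amounts, such as DNA from fully replicated, nongrowing cells.
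4. Determine each primer pair's amplification factor per cycle, E, from a dilution series. Run samples and calibrator in technical replicates, alongside controls without template.
5. For each locus, calculate ΔCq as the calibrator's Cq minus the sample's Cq. The origin-to-terminus ratio is then R = E(ori)^ΔCq(ori) / E(ter)^ΔCq(ter).
6. Compare log₂R between strains, treating each culture as one observation, and give a confidence interval for the difference.

In steady growth, R = 2^(C/τ), where C is the time taken to replicate the chromosome and τ is the doubling time. A changed ratio can therefore reflect a change in either quantity, which is why the growth measurements belong beside the qPCR results. The student should go ahead with the directly frozen samples and report each strain's ratio and doubling time.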